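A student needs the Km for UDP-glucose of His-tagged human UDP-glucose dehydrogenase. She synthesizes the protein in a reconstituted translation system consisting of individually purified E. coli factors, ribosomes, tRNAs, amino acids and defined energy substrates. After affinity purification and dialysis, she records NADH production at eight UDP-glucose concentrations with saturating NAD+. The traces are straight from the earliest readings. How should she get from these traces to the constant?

Begin with what sets the slope. NADH absorbs at 340 nm with a coefficient of 6,220 per molar per centimeter, and each UDP-glucose yields two NADH. In a 1 cm cell, therefore, v = (dA340/dt) / (2 × 6,220).

Next, ask whether that rate belongs to uninhibited enzyme. A competitor gives apparent Km = Km(1 + [I]/Ki). Protein grown in E. coli cells brings its own inhibitor, UDP-4-keto-xylose, which persists through dialysis, produces a lag and inflates Km. Such preparations need an on-column borate wash at pH 9.2.

That ligand, however, is a product of cellular sugar-nucleotide metabolism. This protein was made from purified translation components, with no pathway to supply it. Thus [I] = 0, and the apparent Km reduces to Km. The straight traces agree, and no stripping is needed.

She should take slopes before 10% of the substrate is consumed and fit v = Vmax[S]^h / (K^h + [S]^h). If h is indistinguishable from one, this becomes the Michaelis–Menten equation, and K is the Km she wants.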